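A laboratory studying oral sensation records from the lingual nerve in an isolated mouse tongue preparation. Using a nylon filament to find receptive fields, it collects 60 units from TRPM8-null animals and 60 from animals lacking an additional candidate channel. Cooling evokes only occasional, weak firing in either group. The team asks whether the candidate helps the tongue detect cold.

**Does the similarity rule out a contribution?**

It does not. An unseen class could constitute 3/60, or 5%, of units. Strong responders that scarce, even touch-sensitive ones, could carry substantial cold signaling in just one genotype.

**What should the team add?**

It should screen every genotype with comparable effort by moving ice just above tissue held at 33–35°C, then isolating responders for controlled cooling. The warmth exposes fibers that activate with slight cooling.

**Which sample gives the percentage of responders?**

Only the nylon-filament sample does, because ice preferentially finds vigorous fibers.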